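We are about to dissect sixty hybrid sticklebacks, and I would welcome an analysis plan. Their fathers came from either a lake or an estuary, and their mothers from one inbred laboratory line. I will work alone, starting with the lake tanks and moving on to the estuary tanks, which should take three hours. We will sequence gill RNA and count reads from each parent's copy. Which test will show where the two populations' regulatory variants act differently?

The natural first move is to compare paternal-to-maternal ratios between populations, assuming that shared conditions divide out. They do so only when both alleles respond equally. Ratios can drift during dissection, and your schedule would make that indistinguishable from ancestry.

Change the schedule: alternate lake and estuary fish from neighbouring tanks in randomised blocks, logging each time. Then fit log2(paternal/maternal) = population + block + a cubic in order, using precision weights. Drift may be smaller indoors, and its size in gills is uncertain, so count the genes associated with order alongside those associated with population.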